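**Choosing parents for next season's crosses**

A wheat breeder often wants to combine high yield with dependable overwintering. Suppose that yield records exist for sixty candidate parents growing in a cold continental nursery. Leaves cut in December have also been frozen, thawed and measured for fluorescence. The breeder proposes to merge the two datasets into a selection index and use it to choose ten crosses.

Such an index inherits the weakness of its hardiness scores. December leaves generally predict survival poorly, so valuable parents could be discarded. Repeat the assay on intact, healthy leaves after prolonged frost, shortly before winter ends and growth restarts. Before building the index, correlate the candidates' mean reaction-center density, trapping and electron transport with dissipation, all per cross section. Use the scores only if every correlation is negative; other patterns suggest incomplete acclimation and call for later sampling. Because this screen has limited validation, test the chosen parents by whole-plant freezing and regrowth.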